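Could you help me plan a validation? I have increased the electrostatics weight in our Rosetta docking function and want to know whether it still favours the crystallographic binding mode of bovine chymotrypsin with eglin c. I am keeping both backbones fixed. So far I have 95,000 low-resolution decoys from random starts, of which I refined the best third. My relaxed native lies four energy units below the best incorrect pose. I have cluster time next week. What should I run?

Spend that time generating new competitors by replica exchange. Your four-unit gap compares a pose placed in its funnel with whatever short searches happened to encounter. A run of your size can miss much deeper false funnels, and neither reworking its best clusters nor splitting it in half will exclude them.

Begin with a temperature pilot in RosettaScripts, using low-resolution, rigid-body replica-exchange Monte Carlo and unbiased moves. You need three levels with overlapping energies and around 25% swap acceptance. The proteins should be mostly together at the coldest and mostly apart at the hottest. Stop them drifting with a harmonic penalty once their centres are more than R1 + R2 + 8 Å apart, each R being that protein's greatest centre-to-surface distance.

Next, submit four independent jobs from random placements, with five million steps each and a swap attempt and saved pose every 1,000. Cap the contact reward at −10 Rosetta units in two jobs. Capping curbs the preference for large interfaces but hides local differences, so you want both versions.

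Throw out the hottest level and anything above +10 in low-resolution interchain score. Refine everything left, budgeting for up to 40,000 poses, because taking the best third trusts an unreliable ranking. Build your reference from 1,000 refinements under that protocol, with your docking monomers superimposed on the crystal complex.

Then plot both sets as interface energy (complex minus separated partners) versus interface RMSD. Count native recoveries as decoys below the reference's median energy and also its 75th-percentile RMSD. Convergence requires recurrent binding and unbinding, with independent jobs occupying the same regions. Funnels should be well populated.

Your weight passes for this complex if the search converges and the native stays clearly lowest. It fails if any search uncovers a clearly deeper alternative. Anything else is inconclusive. Treat a pass as provisional, since low-resolution sampling can bypass all-atom minima.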